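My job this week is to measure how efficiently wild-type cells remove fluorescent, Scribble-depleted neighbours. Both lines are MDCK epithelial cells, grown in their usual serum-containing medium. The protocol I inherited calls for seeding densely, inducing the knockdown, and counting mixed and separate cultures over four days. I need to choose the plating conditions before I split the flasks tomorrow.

Would dense seeding hide anything here? It can in differentiating mouse embryonic stem cells, where crowding probably depletes the proline needed to repress the losers' protective stress response, although labs differ on that trend. But these are Scribble-depleted MDCK cells, which lose through mechanical competition. Compaction promotes their death, so crowding is what I want.

I will plate densely as written, match total density in the separate cultures, and report one minus the ratio of knockdown expansion in mixture to expansion alone. I will confirm that the mixed wells reach confluence and the controls remain viable.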